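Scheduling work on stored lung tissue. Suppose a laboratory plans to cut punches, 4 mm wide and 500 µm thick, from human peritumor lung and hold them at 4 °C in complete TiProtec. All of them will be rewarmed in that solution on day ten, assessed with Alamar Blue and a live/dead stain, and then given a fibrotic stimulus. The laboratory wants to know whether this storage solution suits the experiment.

The choice of formulation depends on how long the tissue stays cold. When human lung slices are stored for three to four weeks and rewarmed in their storage solution, the iron chelators in TiProtec lower metabolic activity as measured by Alamar Blue. Live/dead staining can miss this loss, and for storage of that length both deferoxamine and LK 614 are left out.

These punches come out on day ten, and the penalty is not seen at two weeks. Through 14 days, stored slices still respond to fibrotic stimulation, and the chelators keep gene expression during storage closer to that of fresh tissue. The usual formulation is therefore the right one.

Rest the punches overnight in culture medium and record their baseline activity. Place each in 500 µL of complete TiProtec with 1% penicillin/streptomycin, and keep it at 4 °C without changing the solution. On day ten, rewarm for 3 h at 37 °C in the same solution, run the two assays, and apply the fibrotic stimulus as planned.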